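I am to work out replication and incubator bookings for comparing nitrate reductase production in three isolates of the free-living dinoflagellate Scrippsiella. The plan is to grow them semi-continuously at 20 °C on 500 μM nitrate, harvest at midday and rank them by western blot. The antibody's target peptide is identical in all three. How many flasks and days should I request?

Unequal antibody binding could distort a ranking, but the shared peptide makes that an unlikely problem.

Before counting flasks, I need a measurable signal, and we are expecting one merely because the cells live on the enzyme's substrate. Under an unchanging supply, a cell may keep only the small amount of enzyme it needs. Replication cannot rescue measurements that all fall below detection.

Symbiodiniaceae maintained on this much nitrate give faint or absent bands, probably for that reason. They are dinoflagellates too, though that only gives me grounds for suspicion. If Scrippsiella behaves likewise, I would be estimating variance from background and might label a capable isolate a non-producer.

So I won't take a blank replete lane to mean a failed blot or no assimilation. In Symbiodiniaceae a reproducible band comes from depletion followed by resupply, and I'll book a pilot week to see whether that holds here. For each isolate I'll sample three replete cultures, give them four days without nitrogen, and sample again. Each will then be split among 500 μM nitrate, 500 μM ammonium and no nitrogen, making 27 flasks, under about 150 μmol photons per square metre per second. Harvests will be at three and six hours, with immediate extraction. I want a low baseline and a repeatable rise on nitrate, and will adjust the timing if needed. If I get them, the scatter among induced cultures will set the final replicate number.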